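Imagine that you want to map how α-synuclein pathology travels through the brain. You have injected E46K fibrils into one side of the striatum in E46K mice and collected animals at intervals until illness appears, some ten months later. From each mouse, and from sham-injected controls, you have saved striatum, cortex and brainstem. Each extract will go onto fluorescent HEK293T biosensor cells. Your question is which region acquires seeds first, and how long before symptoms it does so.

A biosensor signal depends on the reporter as much as on the seed. The reporter has to copy the seed's fold, and it probably has to do so quickly, because these cells split their contents about once a day. A neuron can collect slow aggregates for months, whereas a dividing culture may lose them. So if you reach for the matching E46K reporter, your map may come out empty, and you will wrongly conclude that the seeds never arrived.

Start, then, with full-length α-synuclein–YFP bearing two mutations, E46K for compatibility and A53T for faster aggregation. That choice belongs to this inoculum and this host. Had you injected wild-type fibrils, you would turn to wild-type or A53T reporters, and with unfamiliar seeds you would try several.

Second, make the reporter prove itself. The evidence here is slim, and the argument about division is still only a proposal. Take late-stage brain with verified aggregates, and try the E46K reporter with and without A53T. Do not settle for test-tube fibrils, whose behavior can change after time in a mouse.

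Third, wait about four days, add up the aggregate fluorescence, and divide by the number of cells. Judge each reporter against sham tissue on that same reporter, and take the best discriminator forward to all your regions and times.

Fourth, question the blanks. Stain for phosphorylated α-synuclein and blot for the insoluble total protein. If you find aggregates, your sensor may be missing them. The reverse mismatch is less troubling, since seeding can occur without inclusions or illness.

Fifth, question the early positives, especially near the needle. Injected mass times the fraction of brain loaded, divided by well volume, should be far below the detection limit from a fibril dilution series. For dissected striatum, assume that all the inoculum stayed there, and use the fraction of that piece loaded.

Now you can order the regions by when seeding first becomes detectable, and compare those times with symptom onset.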